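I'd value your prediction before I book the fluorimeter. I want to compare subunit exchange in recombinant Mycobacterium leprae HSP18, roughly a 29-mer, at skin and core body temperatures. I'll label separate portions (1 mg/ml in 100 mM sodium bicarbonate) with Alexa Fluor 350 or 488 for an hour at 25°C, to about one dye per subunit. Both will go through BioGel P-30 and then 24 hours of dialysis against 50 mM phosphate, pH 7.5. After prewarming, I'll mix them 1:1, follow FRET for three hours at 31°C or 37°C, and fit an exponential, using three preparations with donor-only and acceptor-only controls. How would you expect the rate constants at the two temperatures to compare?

The fitted constant reports how quickly labelled subunits leave one oligomer and enter another, so the first question is whether labelling alters that process. Modifying lysines changes charge and could loosen contacts or shift oligomer size. At about one dye per subunit, mostly on exposed sites, a modest change in absolute rate is plausible. However, the same labelled material is used at both temperatures, and reversing the comparison would require the dyes to invert the temperature dependence of subunit release. That is unlikely, and size exclusion against unlabelled protein would reveal any gross change in assembly.

During cleanup, the oligomers pass through P-30 in the void volume while free dye is retained, and dialysis removes the remainder along with the bicarbonate. Protein lost to the column or membrane mainly reduces signal, since exchange limited by dissociation depends little on concentration. Any exchange during dialysis merely shuffles subunits of the same colour.

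After mixing, subunits enter mixed oligomers, quenching the donor and raising acceptor emission. Bleaching or adsorption to the cuvette could mimic donor quenching, but these should be small with intermittent illumination and would appear in the single-label controls. Prewarming removes the thermal transient, and a constant difference in dye brightness changes the amplitude without changing the rate. At the fitting stage, some subunits may remain unexchanged at 31°C. This would seriously weaken the estimate only if the half-time were well over an hour, and even then the slower curve would be recognisable.

Exchange should therefore be faster at 37°C, because releasing subunits from a small heat shock protein oligomer is strongly thermally activated. Assuming an activation energy of roughly 100 to 200 kJ/mol gives a rate constant about two to five times that at 31°C. The direction is much firmer than that rough factor, and the experiment is suitable as planned.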